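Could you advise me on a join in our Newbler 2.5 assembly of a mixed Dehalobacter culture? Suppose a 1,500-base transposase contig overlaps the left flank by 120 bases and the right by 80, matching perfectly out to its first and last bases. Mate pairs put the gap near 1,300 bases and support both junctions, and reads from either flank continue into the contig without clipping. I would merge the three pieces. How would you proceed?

I would merge them too. A repeat contig from this kind of assembly needs trimming when its tip belongs beside another copy, which shows up as a disagreement with the local flank. Yours matches right out to both ends, so there is nothing to remove. Counting each overlap once, it adds 1,500 − 120 − 80 = 1,300 bases, just as the mate pairs predict, and no clipped reads point to a strain lacking the element. Make the join with the contig intact and mark the gap closed.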